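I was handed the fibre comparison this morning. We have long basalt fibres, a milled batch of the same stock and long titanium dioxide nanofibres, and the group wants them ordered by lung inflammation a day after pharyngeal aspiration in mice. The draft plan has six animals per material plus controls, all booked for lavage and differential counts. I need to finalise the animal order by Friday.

What would a low basalt count tell me? It could mean little inflammation, or lungs so clogged that the cells stayed behind. That explanation is still tentative, but lavage alone cannot separate the two, and I could get the order backwards. I'll add mice to every group, with the same dose and endpoint, and fix their lungs without lavaging. I'll score all lobes under code for infiltrates, early granulomas and thickening. If slides and counts match, I have my ranking. If basalt looks bad despite few granulocytes, I'll show both and call it unresolved.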